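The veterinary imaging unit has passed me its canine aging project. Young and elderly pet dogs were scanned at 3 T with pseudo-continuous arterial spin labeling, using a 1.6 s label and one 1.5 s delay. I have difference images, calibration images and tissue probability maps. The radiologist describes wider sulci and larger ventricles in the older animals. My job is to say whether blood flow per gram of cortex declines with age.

Those wider sulci mean that the old dogs' cortical voxels hold more cerebrospinal fluid (CSF). The standard partial volume regression treats that fluid as silent, but labeled water reaches it and lingers, because its T1 is about 4.3 s. That signal would mostly be credited to gray matter, and unequal inflation between my groups could hide part of a decline.

I'll resample the gray, white and CSF maps onto the perfusion grid. For each 5×5 patch, I'll regress the 25 difference values on all three fractions, without an intercept, and convert the gray coefficient to flow. The CSF coefficient is only there to soak up unwanted signal. It becomes unstable where fluid is scarce and picks up sulcal arteries, so I won't read it as water exchange.

In people, leaving CSF out adds around 10% in cortex, with somewhat less at stake for a single delay. I can't assume that figure for dogs, and the accuracy benefit rests on simplified simulations. I'll therefore run a two-column version too, and see whether adding CSF lowers values mainly along sulci and ventricles.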